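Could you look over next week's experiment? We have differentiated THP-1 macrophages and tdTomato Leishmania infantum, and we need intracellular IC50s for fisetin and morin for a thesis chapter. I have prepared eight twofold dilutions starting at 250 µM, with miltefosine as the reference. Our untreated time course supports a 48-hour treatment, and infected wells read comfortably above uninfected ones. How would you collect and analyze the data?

Ordinarily you would wash, read tdTomato and fit the blank-subtracted values, but with these compounds that could hide real inhibition. Both are flavonol aglycones, which can leave persistent red background in macrophages from tens of micromolar upward, well within your range.

Make microscopy your primary measurement. Run the same infections and dilutions on chamber slides, fix, stain with Diff-Quik, and tally amastigotes under oil in 200–500 cells per culture. Your index is the infected percentage times the average load per infected cell. Fit 100 × (1 − treated index/vehicle index) by nonlinear regression for each IC50.

On the plate, add treated, washed, uninfected THP-1 cells at all eight doses, because little is known about how the onset varies between systems. Drop concentrations where they outshine the vehicle range or infected signal increases with dose. The remaining points support a fluorescence fit only if they bracket 50% inhibition.

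Check that miltefosine agrees across readouts, though this won't validate either flavonol. Also measure 48-hour host toxicity and report CC50/IC50, since fisetin especially may act by damaging macrophages.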